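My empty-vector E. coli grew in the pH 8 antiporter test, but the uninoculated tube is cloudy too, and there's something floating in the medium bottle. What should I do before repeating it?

Your medium is almost certainly contaminated, so discard this run, since it tells you nothing about the empty vector. Precipitate is the other possibility, because magnesium and calcium phosphates can come out of solution at pH 8.

1. Check a drop from the bottle and the blank by phase contrast, and streak both on antibiotic-free LB. Incubate at 30 °C for two or three days. Cells, hyphae or colonies mean contamination, while cloudiness that clears with a little acid suggests precipitate.
2. Autoclave and discard the bottle and cultures, and replace any buffer, salt or antibiotic stocks that could be the source.
3. Make fresh medium, adding filter-sterilized buffer and antibiotic after cooling. If you found precipitate, add magnesium and calcium separately and replace phosphate buffer with 50 to 100 mM Tricine or Bis-Tris propane. Check the final pH on a separate sample, since the electrode isn't sterile.
4. Incubate an aliquot at 37 °C for one or two days. If it grows, check the autoclave cycle, tubes and tips.
5. Meanwhile, restreak your strains from frozen stocks onto selective plates.

Repeat with three colonies per construct, a blank and a positive control, and store the medium in single-use portions. If the vector still grows with clear blanks, titrate the test salt upward, since pH 8 alone often won't stop an antiporter mutant.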